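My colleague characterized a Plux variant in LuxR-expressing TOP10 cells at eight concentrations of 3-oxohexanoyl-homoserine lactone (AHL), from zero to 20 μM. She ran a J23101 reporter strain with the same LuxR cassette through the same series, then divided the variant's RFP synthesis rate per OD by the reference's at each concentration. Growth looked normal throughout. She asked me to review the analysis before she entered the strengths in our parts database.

The denominator needs changing. LuxR plus AHL can repress J23101 without slowing growth, so dividing dose by dose distorts the curve and could inflate her highest point roughly fourfold. She should divide every test rate by the rate of her zero-AHL reference and record that choice. The dosed reference wells serve only to estimate repression, as 1 − (rate with AHL)/(rate without AHL). Evidence for this effect is sparse, so she should also check that any drop requires LuxR and leaves a PlacIQ reporter unchanged.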